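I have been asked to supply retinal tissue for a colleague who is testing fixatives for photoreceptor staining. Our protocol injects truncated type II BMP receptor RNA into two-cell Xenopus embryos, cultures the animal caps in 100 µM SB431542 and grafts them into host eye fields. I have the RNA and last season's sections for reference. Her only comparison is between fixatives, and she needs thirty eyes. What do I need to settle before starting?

This receptor can shut down Activin/Nodal–Smad2 signaling while BMP is only partly blocked. If I were crediting retina to BMP loss, I would blot phospho-Smad1/5/8 and phospho-Smad2 across doses and stay below Smad2 suppression, if that proved possible. But she only needs tissue, and blocking both pathways helps frog caps make retina. I will follow the protocol as written.

Labs report mixed results, so I will section the first grafts to confirm retina. For adherent human stem cells, where sustained dual blockade can repress eye-field genes, I would first compare cultures with and without SB431542.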